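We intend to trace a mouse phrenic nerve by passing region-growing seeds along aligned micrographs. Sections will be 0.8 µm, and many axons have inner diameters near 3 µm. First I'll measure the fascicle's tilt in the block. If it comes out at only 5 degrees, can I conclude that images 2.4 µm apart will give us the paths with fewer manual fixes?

You would be predicting individual jumps from an average direction. A follower that starts from its previous position has to survive each actual displacement, including local wobble and measurement error. For small targets, those can matter more than the overall trend.

Five degrees implies only about 0.2 µm of sideways travel per image, but it treats your axons as straight, uniform pipes. Their wandering, changing profiles and residual misalignment are probably what dislodge seeds, and your angle captures none of them. It would promise a margin you may not have.

For axons narrower than about 4 µm, expect wider spacing to bring more fixes overall, since failures multiply faster than images disappear. Tripling the gap adds roughly 45%, on limited evidence. Use every section, whatever the tilt. Depart from that only if a short run on the same representative axons, over the same distance, gives fewer total stops with sections omitted.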